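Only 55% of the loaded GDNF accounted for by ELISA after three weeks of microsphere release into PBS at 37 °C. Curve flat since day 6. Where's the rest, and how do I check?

My best bet is that much of the missing GDNF is still in the spheres, aggregated or bound to polymer, with some more released but no longer recognised by the ELISA. Assuming these are PLGA, a burst followed by a plateau is common. GDNF is positively charged and binds carboxyl end groups, and erosion may not release more until weeks four to eight. The other candidates are adsorption to the tubes and, if "loaded" means the amount added, protein that was never encapsulated.

The quickest check is a mass balance on the three-week spheres alongside unused ones from the same batch. Dry 5 to 10 mg of each, dissolve in DMSO, dilute into 0.05 M NaOH with 0.5% SDS, and run a micro-BCA against blank spheres. This only works with enough GDNF and no carrier protein. For ELISA, dissolve separate portions in dichloromethane and extract into buffer containing BSA, including spiked blanks because extraction itself loses protein. A reducing Western blot can reveal GDNF that the ELISA misses.

Meanwhile, incubate a known concentration of GDNF in your release tubes and buffer at 37 °C, with and without BSA, and assay on days 0, 1, 3 and 7.

Plenty left in the spent spheres means retention, so keep the remaining samples running and consider a lower molecular weight polymer or PEG as a porogen. If it is aggregated, try albumin and trehalose as stabilisers, with about 3% magnesium hydroxide against internal acidity. Low content in unused spheres means fabrication loss, so assay the washes and recalculate release against measured loading. Loss from solution that BSA prevents suggests adsorption, while loss despite BSA suggests instability.

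For the next run, use low-binding tubes and PBS with 0.1 to 1% BSA and 0.02% Tween 20, replacing it every day or two and checking the pH. If the balance still won't close, radiolabelled GDNF will track the protein regardless of folding.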